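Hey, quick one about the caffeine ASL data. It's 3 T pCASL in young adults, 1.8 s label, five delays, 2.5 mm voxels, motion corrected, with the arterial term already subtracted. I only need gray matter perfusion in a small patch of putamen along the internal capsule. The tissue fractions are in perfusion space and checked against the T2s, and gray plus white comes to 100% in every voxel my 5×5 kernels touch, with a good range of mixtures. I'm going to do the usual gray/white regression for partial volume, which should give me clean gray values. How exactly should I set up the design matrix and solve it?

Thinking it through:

My first thought is whether fractions summing to one make the regression singular. They would if I added an intercept, but the gray and white columns alone are independent as long as the mixture varies, and here it does. There is no CSF compartment to account for, the fractions have been checked in perfusion space, and arterial signal that might pass for gray perfusion has been removed.

The method also assumes that each tissue's signal is roughly constant within a kernel. At 12.5 mm across, that means local smoothing, which is acceptable for a patch average. Caffeine can change arrival time as well as flow, and white matter fills later than gray, but five delays let me handle that by separating the tissues before fitting kinetics. White matter signal will be noisy, though with this spread of fractions I expect that mainly to cost precision. I see no convincing reason to depart from the standard method.

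For each center voxel and each delay, I would put the 25 control minus label values into a vector y. The matrix X has 25 rows and two columns, holding each voxel's gray fraction and white fraction on a scale of zero to one, with no intercept and no centering. The model is y = Xb + error, and the least squares solution is b = (XᵀX)⁻¹Xᵀy, computed by QR or SVD. The first coefficient is the pure gray difference signal, and the second is the pure white signal. The same X serves all five delays.

I would apply that regression to M0 too, then fit the five gray coefficients for flow and arrival time using gray M0 and gray matter parameters. The first coefficient needs no further division by gray fraction. Finally, I would average over the patch to get one value per person and condition. I am fairly confident you can go ahead as planned.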